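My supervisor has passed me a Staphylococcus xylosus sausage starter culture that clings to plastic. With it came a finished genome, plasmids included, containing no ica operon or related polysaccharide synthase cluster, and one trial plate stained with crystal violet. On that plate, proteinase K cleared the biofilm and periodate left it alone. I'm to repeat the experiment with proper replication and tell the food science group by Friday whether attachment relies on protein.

Before trusting this pattern, I should ask whether periodate could be overlooking PNAG, the polysaccharide that many staphylococci use to stick together. That can happen in S. epidermidis producers, probably because the polymer's backbone survives oxidation. A biofilm needing both PNAG and protein then looks purely proteinaceous. Reports differ from lab to lab, so with a possible producer I would check for myself by comparing periodate with dispersin B, which cleaves PNAG.

But that failure requires PNAG to be there. This genome is finished, covers the plasmids, and has no machinery for making it. The usual comparison will do, and I won't order the enzyme or an antibody.

First I'll grow replicate wells from the sequenced stock under the trial conditions, since a different medium could change the matrix. I'll include uninoculated blanks and our usual reference biofilms, then wash away unattached cells.

Next, one group of wells gets proteinase K, made up to 100 µg/ml in 20 mM Tris with 100 mM NaCl at pH 7.5. Another gets 10 mM sodium metaperiodate in 50 mM acetate at ph 4.5. Two more get the respective buffers alone. Everything sits at 37°C for two hours.

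Then I'll rinse, stain with crystal violet, and read the absorbances. After blank correction, 100 × (1 − treated/control) gives the percentage detached. The buffer wells must be comfortably above background, and any loss must exceed the variation between replicates.

If the trial result repeats, I'll report on Friday that the biofilm is protein-dependent and PNAG-independent under these growth conditions. If periodate unexpectedly removes it, I'll consider some other carbohydrate, remembering that the reagent isn't specific. If neither treatment works this time, I'll call the matrix unresolved. I can start the overnight culture this afternoon.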